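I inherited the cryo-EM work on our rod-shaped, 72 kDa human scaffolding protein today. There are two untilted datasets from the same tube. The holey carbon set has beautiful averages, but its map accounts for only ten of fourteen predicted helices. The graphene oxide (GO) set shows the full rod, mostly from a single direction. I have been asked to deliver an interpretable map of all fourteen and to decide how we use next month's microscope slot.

My first impulse is to book tilted GO imaging, but ten helices is only what most of the unsupported particles have. Choosing the prettiest averages could have discarded a complete minority with exactly the views I lack. I should look before giving up signal.

I'll process GO by itself and set comparable averages side by side until I can recognize the four-helix tip.

Then comes the part that deserves most of my week. I need the original holey carbon stack, from before anyone cleaned it. I'll exclude the crowded tipless classes and send everything else through 2D classification with a higher class count, changing the count each round until I stop finding fresh complete views. A sparse class stays if it has visible helices and the tip. A 3D sort would be less work, but I can't trust it to separate the two forms as accurately.

Next I'll compare orientation plots. If the rescued particles cover directions that GO misses, I'll merge the intact sets, remove repeated picks and refine. I want fuller coverage, similar resolution along each axis and fourteen helices. A fading tip would mean I was too generous in selecting.

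If the right views exist but are too few, the slot goes to more untilted, unsupported imaging. Supposing I need 60,000 more intact particles and get 15 per micrograph, that means 4,000 micrographs. I'd aim for the thinnest occupied ice on holey gold, for its consistency and usable area, without expecting better survival.

The approach rests on one protein, so my own intact fraction has to guide me. I also can't assume the air–water interface did the damage, since GO might be steadying a floppy tip.

If I find no complete classes, or only the GO views again, I'll take a pilot set at 30–35°. Tilting can pay off at this mass, but I'll want crisp new views and a better map before continuing.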